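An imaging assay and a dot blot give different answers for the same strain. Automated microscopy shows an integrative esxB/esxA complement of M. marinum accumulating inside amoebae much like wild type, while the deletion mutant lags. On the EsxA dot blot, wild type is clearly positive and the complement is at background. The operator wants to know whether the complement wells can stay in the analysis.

**Likely cause.** Both readings can be right. Intracellular growth appears to need so little EsxA that a working complement can escape antibody detection. A positive wild-type spot does not show that smaller amounts would register, so excluding these wells could discard a valid control.

**Action.** Confirm correct integration, an unmutated insert, absence of the native locus, and normal broth growth. The native-locus check also addresses a mix-up with wild type. If the clone passes, keep its wells.

Check that starting loads were similar, and divide intracellular bacterial signal at a preselected time by its initial value. Use those fold changes to compute (complement − mutant)/(wild type − mutant) in at least three independent experiments. Accept rescue if values consistently exceed zero and approach one.

**Reporting.** Describe EsxA as below detection, and estimate that limit with diluted wild-type lysate. Trace EsxB on a long western exposure gives indirect support for expression.

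**Limits.** Direct evidence is scant, and the minimum EsxA requirement is unknown, so test each clone's growth. Normal growth does not demonstrate normal secretion.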